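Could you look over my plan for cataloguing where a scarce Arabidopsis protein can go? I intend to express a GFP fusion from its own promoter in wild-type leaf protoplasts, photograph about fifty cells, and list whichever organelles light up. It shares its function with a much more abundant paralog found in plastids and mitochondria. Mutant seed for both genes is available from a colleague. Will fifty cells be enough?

A localization image records where a fusion exceeds background in one genotype at one expression level, and a paralog can change that picture. Native-promoter BOLA1-GFP looks purely plastidic in wild-type leaf protoplasts, even with plastids saturated. Knock out BOLA4 and mitochondria appear too. Your pair could behave similarly, so extra conditions matter more than extra cells.

Ask for the paralog knockout and transfect it alongside wild type with your native-promoter fusion. As a second test, put a UBIQUITIN10-driven fusion into wild type. Include the tagged paralog as a positive control and dye-only cells for background. After 24 hours, stain with 200 nM MitoTracker Orange for 3 minutes and wash twice. Expose for the faint organelle, match settings between genotypes, and count positive cells in single sections.

Confirm any knockout-dependent signal with a second allele, and check whether your gene's transcript rises. Such a signal most likely reflects a small pool that wild type also holds, although the manipulation could have produced it. Catalogue each location with its condition, and reserve "normal" until you have checked purified wild-type organelles.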